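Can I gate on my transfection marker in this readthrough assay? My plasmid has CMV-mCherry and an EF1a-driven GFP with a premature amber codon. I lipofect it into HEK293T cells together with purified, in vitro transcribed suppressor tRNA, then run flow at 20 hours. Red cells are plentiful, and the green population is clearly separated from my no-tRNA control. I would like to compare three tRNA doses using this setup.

Yes, gate on mCherry and keep your plasmid as it is.

A marker becomes a concern when the cell has to transcribe the suppressor from a Pol III gene on the same plasmid as a strong Pol II cassette. That arrangement, whether tandem or convergent, can leave severalfold fewer cells with readthrough, sometimes under 2% at 20 hours, even though the marker and the brightness of the positives seem fine.

Your tRNA was transcribed in vitro and arrives as RNA. There is no Pol III gene on your plasmid for CMV or EF1a to interfere with, so you have no reason to split the construct or grow extra cells on that account.

Select live single cells, compensate with single-color controls, and gate on red. Set the green threshold using the no-tRNA sample, then report the green percentage and median intensity at each dose. Hold the plasmid amount constant, balance total RNA with a nonsuppressing tRNA, and repeat on independent days. A version with uninterrupted GFP gives you the usual reference for full expression.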